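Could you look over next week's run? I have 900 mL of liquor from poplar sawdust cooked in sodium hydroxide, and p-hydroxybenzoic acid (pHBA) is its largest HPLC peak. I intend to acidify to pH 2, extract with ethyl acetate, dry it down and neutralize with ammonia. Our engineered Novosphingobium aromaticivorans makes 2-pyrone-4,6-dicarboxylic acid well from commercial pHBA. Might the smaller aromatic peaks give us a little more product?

Expect less, because acids carried into that oil can quadruple the ammonia needed, and the resulting inhibition outweighs any extra substrate.

Extract twice with equal volumes of ethyl acetate at pH 5.5 instead, checking recovery on an aliquot first. Wash the solvent repeatedly with plain water until little more pHBA emerges. Concentrate those washes to about 75 mM and neutralize with ammonium hydroxide.

Before inoculating, divide ammonium molarity by pHBA molarity. If the answer is well above one, repurify or dilute. Keep total ammonium, including pH control, under roughly 100 mM.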